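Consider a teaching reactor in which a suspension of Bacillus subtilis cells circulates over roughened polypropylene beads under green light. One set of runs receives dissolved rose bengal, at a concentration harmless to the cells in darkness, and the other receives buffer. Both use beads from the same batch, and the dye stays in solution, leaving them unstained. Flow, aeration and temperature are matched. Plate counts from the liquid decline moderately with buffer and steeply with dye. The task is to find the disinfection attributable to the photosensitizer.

A control can be subtracted when it contains the same background losses as the treatment. In a packed reactor, an important background is attachment to the packing, so the first question is whether the cells meet the same surface in both sets of runs.

They do not when a sensitizer is applied as a coating. A hydrophobic fluorinated layer, for example, can nearly eliminate the loss seen on a bare roughened polymer. Subtracting the uncoated control then removes a background that the coated reactor does not have and understates the killing. Such experiments require each surface to be compared with its own dark run.

In the present reactor, the dye remains dissolved and the beads are bare throughout. No surface has been replaced. The buffer runs therefore represent attachment in the treated runs, along with any damage from the lamp, and ordinary subtraction is appropriate.

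First, obtain initial and final viable counts from at least three runs of each kind, sampled at the same times.

Second, calculate the log reduction for each run as L = log10(initial count / final count).

Third, average the values within each set and calculate:

Photosensitized effect = mean L(dye, lit) − mean L(buffer, lit)

Logarithms are used because independent losses multiply the surviving fractions. If the background alone leaves half the cells, for instance, the correction is 0.3 log, whatever the size of the dye's effect. Since this dye concentration is harmless in darkness, no further allowance for dark toxicity is needed.

Fourth, calculate the standard error of the difference. For independent runs, this is the square root of the sum of the squared standard errors of the two means.

Finally, report the corrected effect together with both uncorrected reductions. Omitting the subtraction here would credit the dye with removing cells that would have been lost anyway.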